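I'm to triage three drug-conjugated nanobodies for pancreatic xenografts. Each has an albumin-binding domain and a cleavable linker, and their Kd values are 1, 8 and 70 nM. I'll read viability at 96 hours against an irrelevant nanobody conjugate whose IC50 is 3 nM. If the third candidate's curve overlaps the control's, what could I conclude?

My definition of "nothing" comes from something that kills. When a negative control responds, the bar rises and real positives fall beneath it. Calcium imagers meet this when sensitized neurons react to plain buffer, inflating the cutoff so that drug responders go uncounted.

My irrelevant conjugate would be their buffer. At 3 nM, the third candidate occupies only 3/73 of its target, about 4%, so overlap would say little about targeting. Full antibody conjugates can tie like this and still win in animals. For nanobodies, I can only suspect it.

To find out, I'll keep every conjugate that binds specifically and internalizes, and lower equimolar xenograft doses in threefold steps, with the control included. I'll sample blood for three weeks, and choose on tolerability and regrowth through week seven.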